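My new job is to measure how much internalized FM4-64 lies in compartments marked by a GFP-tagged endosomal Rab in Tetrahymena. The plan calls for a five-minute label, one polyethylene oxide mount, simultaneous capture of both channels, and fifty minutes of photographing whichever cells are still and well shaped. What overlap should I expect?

Vesicles moving between exposures would be the standard objection, but simultaneous capture removes it. I'm less easy about treating fifty minutes of restraint as though nothing happened in them. Preparation is itself a stimulus, and cells may have answered it before I measure anything. T cells digested out of the mouse brain's outer membrane reportedly survive later stimulation poorly, possibly because digestion has already stressed them.

For me the suspect treatment is mounting, with the last cells getting the largest dose. If they divert a quarter of their dye into Rab-free structures, I'd predict three quarters of the proper score, and I'd underrate this Rab's coverage of endosomes. Structures that glow green could push it upward instead.

The known trouble in immobilized Tetrahymena is apparent multivesicular phagosomes, possibly stress-induced, which accumulate FM4-64 and grow more frequent under the coverslip, particularly in polyethylene oxide. I'll time their arrival on a pilot and write down a rejection rule. Endosomal Rab overlap appears within ten minutes, so I can use a series of young slides. With GFP hidden, I'll focus through each cell in the dye channel, then photograph and measure it only if it has few or no large, vesicle-filled bodies.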